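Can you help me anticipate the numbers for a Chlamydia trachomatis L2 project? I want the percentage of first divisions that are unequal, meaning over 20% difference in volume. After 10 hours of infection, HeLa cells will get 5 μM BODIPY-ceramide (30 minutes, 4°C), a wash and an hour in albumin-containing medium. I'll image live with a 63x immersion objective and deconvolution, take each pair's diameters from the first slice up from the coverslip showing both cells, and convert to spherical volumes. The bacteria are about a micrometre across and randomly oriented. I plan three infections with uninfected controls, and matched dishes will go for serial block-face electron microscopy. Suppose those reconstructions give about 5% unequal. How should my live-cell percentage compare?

Imagine that all three infections agree and the uninfected dishes are clean, yet the percentage is wrong. Those controls cannot see a consistent measurement bias, which points to your choice of slice.

In a tilted pair, the first slice showing both cells just grazes the upper one while cutting the lower one more deeply. Take two identical 1 μm spheres whose centres differ in height by 0.3 μm. A slice 0.1 μm into the upper cell gives diameters of roughly 0.6 and 1.0 μm, which you would convert into a fourfold to fivefold volume difference.

Your threshold needs only about a 6–7% difference in diameter. With random orientations, roughly nine in ten touching pairs differ in height by more than 0.1 μm, often enough to cross it. Axial blur softens the geometry, but the upper cell will still look smaller and dimmer, and deconvolution won't remove the bias. Near the poles of each cell, even a pixel's error can also exceed your threshold.

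Your live-cell figure should therefore be far above 5%, probably a majority of pairs, although the exact value depends on slice spacing and edge detection. That excess would not demonstrate budding or an electron microscopy artefact. Collect complete stacks quickly and measure each cell at its own widest plane, or fit both in three dimensions. Then run simulated equal pairs, with your microscope's blur and noise, through the same analysis to establish whether a 20% cutoff is resolvable.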